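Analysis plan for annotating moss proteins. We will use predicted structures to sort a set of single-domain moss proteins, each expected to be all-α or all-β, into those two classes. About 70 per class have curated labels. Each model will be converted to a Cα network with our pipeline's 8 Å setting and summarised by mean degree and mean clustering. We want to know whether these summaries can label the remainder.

We will vary the cutoff before judging the summaries. In high-resolution crystal structures, 7.0–8.5 Å makes these classes overlap, while a narrow window near 5.5 Å separates them. Whether predicted models behave likewise is unknown, so we will score a two-feature logistic regression on held-out labelled families at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å. If no sufficiently broad window appears, we will first try linking only chemically interacting residues. If accuracy stays high around one cutoff, we will report that window and label the remaining proteins there.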